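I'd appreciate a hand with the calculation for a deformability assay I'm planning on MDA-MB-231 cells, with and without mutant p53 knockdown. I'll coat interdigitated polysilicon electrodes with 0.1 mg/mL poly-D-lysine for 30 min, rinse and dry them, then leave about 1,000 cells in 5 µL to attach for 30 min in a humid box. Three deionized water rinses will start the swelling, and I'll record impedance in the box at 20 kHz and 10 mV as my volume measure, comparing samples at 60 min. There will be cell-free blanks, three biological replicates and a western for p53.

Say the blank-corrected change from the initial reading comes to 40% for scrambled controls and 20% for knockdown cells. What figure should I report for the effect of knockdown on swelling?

The arithmetic gives (40 − 20)/40, or a 50% reduction, but this describes swelling only if the cells remain intact and impedance tracks their volume.

Deionized water leaves nothing to balance roughly 300 mOsm of cell contents. Mammalian cells swell within seconds and typically exhaust their spare membrane within minutes. By 60 min, most will probably have ruptured or become leaky, and the rinses may have removed others.

Released ions also matter. As a rough estimate, 1,000 cells of 2 pL each, containing 150 mM salt, would bring a 5 µL drop to 60 µM. That gives a conductivity near 10 µS/cm, about ten times that of air-exposed deionized water, so even partial leakage could rival the entire measured change. Cell-free blanks cannot subtract this, and the western cannot detect it.

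No swelling figure should be reported from these readings. The 50% is a difference in impedance change, probably reflecting lysis, leakage and cell retention. The assay should instead record the first seconds to two minutes after one rapid exchange, preferably into a moderately hypotonic solution with conductivity held constant and osmolarity set by sucrose. Imaged diameters and dye exclusion should establish the interval over which impedance follows intact cell volume.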